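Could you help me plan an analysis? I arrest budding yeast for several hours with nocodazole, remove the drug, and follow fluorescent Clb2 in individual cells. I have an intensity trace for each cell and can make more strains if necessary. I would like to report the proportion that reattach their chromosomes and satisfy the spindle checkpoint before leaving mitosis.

A quick count of falling traces could overstate satisfaction two- to threefold. Even with the drug gone, APC/C often switches on while kinetochores are still signalling, and these slipping cells lose Clb2 too.

Make a strain carrying both Mad2-GFP and Clb2-mCherry, and record it from G1. For each cell that degrades Clb2 fully, measure Mad2 localization where the sustained fall begins. Values above 1.1 times the G1 maximum indicate slippage, and lower values indicate satisfaction. Describe your existing traces as showing APC/C activation, with attachment undetermined and slippage possibly the majority outcome.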